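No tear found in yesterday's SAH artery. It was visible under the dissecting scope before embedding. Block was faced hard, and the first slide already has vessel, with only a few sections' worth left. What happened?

The tear was most likely trimmed away during facing. Vessel on the first slide means you were already into the artery before you started collecting, and having so little left suggests that most of it went in the shavings. A mouse cerebral artery is only about 100 to 200 µm across, so a few coarse passes can remove the whole lesion.

If the shavings are still there and identifiable, save them. You can try floating out or re-embedding them, although the odds are poor. Collect every remaining section at 4 to 5 µm, realigning carefully so that you lose nothing more. Examine the earliest slides for the edge of the tear, which may show as a platelet and fibrin plug or an abrupt end to the internal elastic lamina. An elastic stain such as Verhoeff-Van Gieson helps, and eosin fluorescence in the green channel will show the lamina on existing H&E slides.

The less likely explanation is that the tear closed during processing or lay parallel to the cut. A plug against an apparently intact wall would point that way, whereas clean wall throughout fits trimming loss. If nothing turns up, record the sample as a tear seen grossly with histology not assessable, and don't count it as intact.

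Next time, photograph the tear and put a dot of tissue ink beside it. Leave the artery on a little brain, or set it in agarose or HistoGel, with the tear about 0.5 to 1 mm behind the cutting face. Orient it for cross sections, where a gap in the wall is easiest to recognize. Face at 5 to 10 µm only until the support appears, then keep every ribbon in order, checking unstained sections for ink as you go. Stain every fifth slide to find the lesion and save its neighbors for other stains. If someone else does the cutting, mark the request "no facing, collect from first tissue."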